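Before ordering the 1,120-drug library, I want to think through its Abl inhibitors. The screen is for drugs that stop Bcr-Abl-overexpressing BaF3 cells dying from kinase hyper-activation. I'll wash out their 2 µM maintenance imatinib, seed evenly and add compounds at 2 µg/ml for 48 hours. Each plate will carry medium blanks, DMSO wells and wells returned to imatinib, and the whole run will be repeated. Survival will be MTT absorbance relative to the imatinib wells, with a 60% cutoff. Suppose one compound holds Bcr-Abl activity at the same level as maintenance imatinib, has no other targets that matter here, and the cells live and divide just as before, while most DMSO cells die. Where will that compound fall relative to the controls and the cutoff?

The compound will read at about 100% survival, level with the imatinib wells, far above the DMSO wells and comfortably over the 60% cutoff. It will score as a hit.

These cells die after washout because their overexpressed Bcr-Abl becomes too active. Maintenance imatinib holds that activity in a range they can tolerate while leaving enough to support growth. A compound that holds it at the same level gives the same number of living cells at 48 hours, and so about the same blank-subtracted absorbance. The DMSO wells will read low because most of their cells have died and the rest contribute little formazan.

MTT measures dye reduction, so could the signal misrepresent survival here? For this compound to be missed, it would have to lower the signal per cell by more than 40% relative to imatinib. With the same kinase activity, the same growth and no other relevant targets, there is no reason to expect that. Any extra dye reduction would only raise a reading that already passes, and these cells really are alive. Ordinary well-to-well scatter, roughly 10 to 15%, is also too small to close the gap.

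I should therefore expect this compound to pass in both runs. It would be a true rescue by the same mechanism as imatinib, and a useful confirmation that the screen finds what it should.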